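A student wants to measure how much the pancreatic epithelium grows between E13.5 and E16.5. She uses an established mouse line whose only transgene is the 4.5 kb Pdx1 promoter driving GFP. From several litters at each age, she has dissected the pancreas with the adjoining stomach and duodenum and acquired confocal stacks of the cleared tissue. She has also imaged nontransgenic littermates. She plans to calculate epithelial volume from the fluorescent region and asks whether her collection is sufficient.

Question 1. When does an experiment with this promoter call for collecting organs beyond its familiar domain?

Answer. Wider collection matters when the cargo can preserve or expand cells that would otherwise turn the promoter off. The early lung expresses PDX1 weakly and briefly. When the promoter drives FGF10, a secreted signal that maintains progenitors, that population appears to persist, and roughly half of founders can be expected to have malformed lungs. Both the figure and the mechanism rest on limited evidence. With that construct, one would collect before birth and test every lung lobe for the transcript, since a single lobe may be involved.

Question 2. Does that reasoning require this student to collect more tissue?

Answer. It does not, because her only cargo is GFP. This protein stays inside the cell and supplies no signal that maintains progenitors. A lung cell that briefly made it would go on developing normally and would release no extra growth factor onto its neighbors. Her measurement also concerns the pancreas alone, so her existing dissections are sufficient. She should simply avoid making claims about expression in organs she has not examined.

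Question 3. How should she complete the measurement?

Answer. She should follow the standard procedure. First, she confirms each embryo's stage and genotype and checks that the stack contains the whole pancreas. Second, she sets the fluorescence threshold using age-matched nontransgenic littermates imaged with the same settings. Third, she outlines the pancreas anatomically to exclude stomach and duodenal signal. Fourth, she checks the GFP boundary against an epithelial marker such as E-cadherin at both ages, because promoter activity changes as cells differentiate. Fifth, she multiplies the number of epithelial voxels by the voxel volume. Finally, she compares the two ages, using one value per embryo and accounting for litter.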